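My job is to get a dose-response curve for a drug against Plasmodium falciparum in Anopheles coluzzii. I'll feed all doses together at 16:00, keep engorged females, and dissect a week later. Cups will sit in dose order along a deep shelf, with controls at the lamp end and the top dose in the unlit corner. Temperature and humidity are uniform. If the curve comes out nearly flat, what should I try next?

Uneven feeding times would be the usual suspect, but every dose is offered at once.

What bothers me is that dose and position change together. Any environmental gradient running alongside a treatment series is folded into its slope, and selecting well-fed animals needn't take it out.

On my shelf, more drug means less light. If the darker cups are more readily infected, that will offset the drug, and I could abandon an active compound. Partial shade is untested, so I can only suspect this.

What is known is that keeping this mosquito dark around the feed raises oocyst prevalence and intensity, at the same hour and with similar meals, by an unknown mechanism. So before raising the doses, I'll repeat the series with uniform lighting. All cups get three dark hours beforehand, foil during feeding, and about 18 hours in identical opaque boxes. I'll check temperature and humidity inside, and shuffle shelf positions.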